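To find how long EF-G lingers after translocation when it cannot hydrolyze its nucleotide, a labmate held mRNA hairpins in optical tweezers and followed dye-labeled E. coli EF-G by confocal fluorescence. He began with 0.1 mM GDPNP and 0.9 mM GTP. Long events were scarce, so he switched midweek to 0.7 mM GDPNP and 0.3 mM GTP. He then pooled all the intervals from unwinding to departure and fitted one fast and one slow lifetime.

The midweek switch raised the analog:GTP ratio about twentyfold, and pooling assumes that this changed only the number of stalls. It probably changed their length too. Kinetic evidence suggests, without direct observation, that bound EF-G slowly loses GDPNP and reloads from solution. GTP lets it hydrolyze and go, whereas another GDPNP renews the wait. His later stalls could therefore be several times longer, and the pooled lifetime would depend on how many events each mixture contributed.

He should split the data, then add a 1:2 mixture and a GTP-only control, both at 1 mM total. Each condition needs its own maximum-likelihood fit to two exponentials, with the slow lifetime and slow fraction free and truncated events censored. Bleaching shortens the longest dwells most, so he should measure it and apply 1/τ = 1/τobserved − 1/τbleach.

A growing fraction with a steady lifetime would justify quoting one value. If both grow, and fluorescence is unbroken through the stalls, the data favor exchange, and he should report a lifetime for every ratio.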